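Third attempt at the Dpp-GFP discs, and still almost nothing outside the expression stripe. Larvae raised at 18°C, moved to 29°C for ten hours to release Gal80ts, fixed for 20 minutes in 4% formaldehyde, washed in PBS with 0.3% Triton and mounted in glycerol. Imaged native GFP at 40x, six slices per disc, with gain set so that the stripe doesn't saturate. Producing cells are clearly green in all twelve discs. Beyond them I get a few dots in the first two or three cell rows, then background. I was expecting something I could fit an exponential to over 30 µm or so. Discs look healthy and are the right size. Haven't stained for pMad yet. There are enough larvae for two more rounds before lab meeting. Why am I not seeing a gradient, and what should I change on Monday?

My best bet is that the gradient is below your detection limit. Dpp-GFP outside the source is far dimmer than the stripe, so keeping the stripe unsaturated leaves only the brightest endosomes visible. Those nearby dots suggest that it is being secreted.

I'd make these changes on Monday, in order of priority:

- Let the stripe saturate. Take a second, longer exposure for the receiving cells, using your highest numerical aperture and 0.5 µm steps through the epithelium, since six slices can miss many puncta. Try this on your existing slides first, as a visible tail would settle the matter.
- Induce for longer. Gal80ts repression takes hours to lift and GFP needs time to mature, so ten hours may leave little fluorescent ligand. Compare about 18 and 24 hours at 29°C, shifting earlier so that you dissect at the same stage.
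- Preserve and amplify the signal. Fixation dims GFP, and detergent washes may remove poorly fixed extracellular ligand. Image half the discs without Triton, in glycerol buffered to about pH 8, and stain the rest with anti-GFP and anti-pMad.

Include uninduced discs at identical settings, to give you both the background and the normal pMad pattern. Endogenous Dpp already produces a pMad gradient, so look for broadening beyond that control. Broader pMad means that your ligand is probably spreading and detection is the problem. Unchanged pMad after 24 hours points towards poor expression, processing or release.

If round one works, use the second to repeat it. Otherwise, try an extracellular stain, incubating live discs with anti-GFP for an hour on ice before washing cold and fixing. This avoids the bright intracellular pool in the stripe.

For the fit, use a sum projection excluding the peripodial layer, subtract background, and average across a band 20 to 30 µm wide, starting at the source edge. Even a good gradient looks dotty until you average it.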